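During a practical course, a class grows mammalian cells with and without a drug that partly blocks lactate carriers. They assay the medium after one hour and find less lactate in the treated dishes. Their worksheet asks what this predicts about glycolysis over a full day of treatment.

Medium lactate comes from pH-sensitive production followed by gradient-driven export.

1. Could the decrease disappear? Yes. Retained lactate steepens the gradient, which can largely restore output in pancreatic cancer lines.

2. Is recovery guaranteed? No, reports conflict, so test your culture. Breast cancer and osteosarcoma lines can keep releasing less, and lactate curbs glycolysis in mouse T cells.

3. What would implicate export? Sustained output should fall in proportion to permeability, measured by lactate loading and removal, while intracellular pH stays constant. Otherwise, mild acidification by drug or medium could explain the slowdown.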